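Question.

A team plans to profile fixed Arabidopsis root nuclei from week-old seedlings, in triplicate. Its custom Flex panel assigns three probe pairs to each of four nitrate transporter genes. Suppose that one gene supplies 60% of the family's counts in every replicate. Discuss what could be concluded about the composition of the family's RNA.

Model answer. Proportions are being inferred after a step that recognises each member by a different sequence. If some members are captured inefficiently, their shares shrink and all other shares swell, identically in each replicate. Parasite surveys in reptiles illustrate the danger: primers intended for Hepatozoon favour a related parasite, which dominates the product even though both are present.

The apparent leader could be the favoured parasite's counterpart. If it has three effective probes and the others have one comparable probe each, it would collect half the counts even with all four transcripts equally abundant. The team can therefore claim 60% of the signal, but not of the RNA.

Flex probes within a human gene can differ by over a hundredfold, so that one yields virtually the full count. The causes are untested, and similar behaviour in plants is a possibility to check. The team should obtain the twelve probe means across real nuclei, counting zeros and pooling replicates, and express each relative to its gene's best. It should consider discarding those below 0.2, averaging the rest and recalculating the shares. These values are neither absolute nor proven more accurate, so both sets should be reported, with dominance left undecided if they disagree.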